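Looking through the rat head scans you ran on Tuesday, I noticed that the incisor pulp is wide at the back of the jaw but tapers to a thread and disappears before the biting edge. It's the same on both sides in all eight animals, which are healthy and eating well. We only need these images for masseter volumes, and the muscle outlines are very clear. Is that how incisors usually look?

Yes, that's how normal rat incisors look. They grow throughout life from an open end deep in the jaw, where the pulp is wide and the dentin wall is thin. As the tooth moves forward, dentin keeps being added on the inside, narrowing the pulp to a thread. The last part is sealed with mineralized tissue, so the tip wears down without exposing living pulp. On a scan, the thread disappears slightly before it really ends because it becomes too fine to resolve.

It has no bearing on your masseter volumes, so with clear muscle outlines you can go ahead and segment all eight animals.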